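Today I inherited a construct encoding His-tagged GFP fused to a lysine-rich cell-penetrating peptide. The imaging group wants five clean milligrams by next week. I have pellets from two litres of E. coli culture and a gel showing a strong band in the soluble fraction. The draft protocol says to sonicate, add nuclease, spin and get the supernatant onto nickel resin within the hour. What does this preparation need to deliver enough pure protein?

Solubility does not guarantee binding. Cationic fusions often run through nickel resin, possibly because their tags are masked, so nuclease and speed may miss my biggest loss. Before spinning, I will add sarkosyl to 0.2% and mix gently for 15–18 hours at room temperature, with EDTA-free protease inhibitors. Then I will clarify, load, wash, elute with imidazole buffer containing 0.2% sarkosyl, and dialyze. This can greatly improve capture and purity without unfolding the protein. Evidence covers few proteins, so I will compare flow-through losses against an untreated portion by Western blot.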